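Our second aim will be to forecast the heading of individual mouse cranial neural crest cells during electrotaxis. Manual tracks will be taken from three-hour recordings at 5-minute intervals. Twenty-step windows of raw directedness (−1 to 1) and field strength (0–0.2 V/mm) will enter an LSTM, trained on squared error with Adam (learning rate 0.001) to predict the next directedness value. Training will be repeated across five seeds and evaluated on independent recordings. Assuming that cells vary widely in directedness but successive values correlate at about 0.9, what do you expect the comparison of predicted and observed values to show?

Predicted and observed values should agree well. Cells span a wide range of directedness, and the latest value in each window already explains about 81% of the variance in the next, a relationship an LSTM should learn easily.

Squared-error training could undo this by pulling predictions towards the overall mean, flattening the plot. That becomes severe only when the inputs say little about the target. Here, the best linear forecast from the last value alone retains about 90% of its deviation from the mean, so shrinkage will be mild. Both inputs are already on modest scales, and the optimiser settings are conventional, so there is little reason to expect training to stall.

The expectation holds. On independent recordings, points should follow the diagonal with a correlation of roughly 0.9, slightly compressed predictions at the extremes, and an RMSE of roughly 0.44 times the standard deviation of directedness, with similar results across seeds. Simply repeating the last value would give about 0.45 on that scale, which is the benchmark for any added skill.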